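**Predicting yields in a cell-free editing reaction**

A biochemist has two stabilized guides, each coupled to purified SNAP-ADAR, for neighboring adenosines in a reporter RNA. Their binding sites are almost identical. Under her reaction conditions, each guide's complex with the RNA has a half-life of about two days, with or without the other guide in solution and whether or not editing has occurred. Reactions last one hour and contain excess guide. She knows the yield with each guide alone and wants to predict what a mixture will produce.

A sequencing trace records which molecules have been edited, so the prediction depends on how many guides can visit each molecule. In cells, short SNAP-ADAR guides appear to come and go while their edits accumulate, and treating overlap as exclusion then exaggerates competition. Here the complex lasts far longer than the reaction, so the standard competition model applies.

1. Estimate turnover. For a half-life h, the fraction of complexes that separate within time t is 1 − 2^(−t/h). With t = 1 hour and h = 48 hours, this is below 2%. Essentially every RNA keeps its first guide.

2. Divide the RNA between the guides. With association rate constants k₁ and k₂ and concentrations c₁ and c₂, the first guide captures a fraction f = k₁c₁/(k₁c₁ + k₂c₂). The second captures 1 − f. This assumes that binding is fast and that both guides remain in excess.

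3. Convert occupancy to editing. Let a and b be the separate yields at saturation after one hour. If each guide edits only its own site, the mixture gives p = fa and q = (1 − f)b. Equal concentrations and similar association rates therefore cost each site about half its yield.

4. Find the doubly edited fraction. Two edits require two visits, so this fraction is close to zero. The product pq does not apply, because the events exclude each other.

5. Check the prediction. Stop the reaction, heat the RNA with excess DNA complementary to the guides, and reverse-transcribe. Measure G/(A+G) from the Sanger peaks at each site. The sum p/a + q/b should be close to one.

She can thus expect a mixture of singly edited RNAs. If she needs both edits on one molecule, the conventional remedies are appropriate. She can design a guide for both sites, or edit with one guide, strip it off, repurify the RNA and apply the second.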